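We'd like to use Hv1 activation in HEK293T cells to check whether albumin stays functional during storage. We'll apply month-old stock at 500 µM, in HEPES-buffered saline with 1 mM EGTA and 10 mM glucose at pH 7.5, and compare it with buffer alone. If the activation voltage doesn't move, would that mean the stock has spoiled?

Your test assumes that the buffer leaves the response available. When a routine ingredient has already driven a readout to its limit, even a potent sample registers nothing. Arabinose does much the same in bacterial gene silencing: added as the inducer, it can suppress the target so far that little knockdown remains to be seen.

Here EGTA shifts Hv1 activation by about −40 mV before albumin arrives, probably exhausting the same gating response. Fresh albumin would fail too, so you could discard perfectly good stock.

Take the chelator out, and don't substitute EDTA. Compare stored and fresh albumin at matched pH, expecting about −45 mV from the fresh sample. If "functional" means binding the channel rather than just capturing zinc, also test the H140A mutant, which holds zinc weakly, and confirm association by FRET.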